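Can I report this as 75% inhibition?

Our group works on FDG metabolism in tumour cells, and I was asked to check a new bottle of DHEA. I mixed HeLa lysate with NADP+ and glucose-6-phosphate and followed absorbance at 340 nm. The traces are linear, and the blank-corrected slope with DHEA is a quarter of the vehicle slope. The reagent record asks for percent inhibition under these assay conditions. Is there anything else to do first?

Best answer: Go ahead. Inhibition is 100 × (1 − treated slope/vehicle slope), which gives 75%.

Trouble arises when that number is used to predict FDG metabolism. DHEA can increase oxidised FDG products in cells even though G6PD knockdown decreases them. Labs disagree on this, so anyone making that prediction should check with FDG-6-phosphate and separate G6PD and H6PD knockdowns.

Your cuvette contains glucose-6-phosphate, and your record concerns that same reaction. Since you are extrapolating to neither another substrate nor living cells, the ordinary calculation holds.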